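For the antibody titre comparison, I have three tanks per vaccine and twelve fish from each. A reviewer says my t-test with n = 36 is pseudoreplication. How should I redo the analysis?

The reviewer is right. Vaccine was assigned by tank, and tankmates share an environment, so you have three independent replicates per vaccine. I'd log-transform the titres (log2 suits doubling dilutions), average them within each tank, and run a two-sample t-test on those tank means. With two vaccines, that gives four degrees of freedom. With more, use one-way ANOVA followed by Tukey comparisons.

A mixed model with vaccine fixed and tank random is the alternative, and is better if fish numbers are unequal or you want a covariate such as body weight. In R, load lmerTest and fit lmer(log2(titre) ~ vaccine + (1 | tank), data = d), giving every tank a unique label and using Kenward-Roger or Satterthwaite degrees of freedom. For your balanced design, it should match the simpler test unless tank variance is estimated as zero. In that case, stay with tank means. Don't drop tank because its effect is nonsignificant, since so few tanks give little power to detect it.

Report the geometric mean titres and their ratio with a 95% confidence interval, obtained by raising 2 to the power of the log2 difference and its limits. Plot individual fish with tank means overlaid. If some titres were below detection, state the value you assigned, commonly half the lowest measurable titre, and check that the conclusion doesn't depend on it.

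Your p-value will probably rise. If significance disappears, describe the estimated difference and its uncertainty without claiming that the vaccines are equivalent. A Mann-Whitney test won't help, because three against three can never give a two-sided exact p below 0.10. In future trials, add tanks or mix tagged fish from each vaccine group within every tank.

For the response letter, you could write: "We agree and have reanalysed log-transformed titres with tank as the experimental unit (three tanks per vaccine, twelve fish sampled per tank)."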